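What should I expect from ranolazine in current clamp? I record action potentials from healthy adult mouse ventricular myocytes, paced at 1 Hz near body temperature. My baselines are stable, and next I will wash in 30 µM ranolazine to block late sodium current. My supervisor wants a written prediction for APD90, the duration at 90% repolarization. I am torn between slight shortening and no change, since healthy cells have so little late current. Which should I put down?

Put down prolongation. Ranolazine does inhibit late sodium current at 30 µM, yet mouse APD90 gets longer under your conditions. Its familiar off-target, IKr, is negligible in these cells, but that leaves other targets open. Block of other potassium currents is plausible, although the mechanism is unidentified.

The small late current of healthy cells also seems to matter. The more selective blocker eleclazine shortens APD90 even in wild-type myocytes, so add a group at 10 µM if you want to see what this current contributes.

For each cell, calculate 100 × (drug APD90 − baseline APD90)/baseline APD90. Expect positive values with ranolazine and negative values with eleclazine. Run vehicle for the same length of time to exclude drift, and confirm in voltage clamp that each drug inhibits late current at the concentration you used. Opposite APD90 responses despite confirmed block point to additional ranolazine targets.

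The evidence is limited, so predict only the direction and get the size from a pilot. Other concentrations or faster pacing may behave differently.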